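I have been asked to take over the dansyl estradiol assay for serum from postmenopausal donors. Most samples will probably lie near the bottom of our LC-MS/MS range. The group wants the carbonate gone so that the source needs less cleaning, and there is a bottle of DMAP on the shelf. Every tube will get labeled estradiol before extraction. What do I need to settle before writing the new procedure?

A ratio to a co-derivatized internal standard stays correct when both peaks shrink, but the quantification limit depends on the absolute signal. I therefore need a base that preserves peak area.

DMAP alone won't do that. Relative to carbonate, I would give up about a third of the dansyl signal, lifting my limit by about half at the same noise. With pyridine-3-sulfonyl chloride I would give up more than half. That bottle belongs with the aryl fluoride MPDNP-F, where DMAP slightly outperforms quinuclidine.

For sulfonylation, quinuclidine in acetonitrile gives roughly the buffer's signal on standards, and dansylation with it also works in serum extracts. I should still expect the usual high dansyl background and interfering peaks.

I'll give each dried extract 20 µL of dansyl chloride (2 mg/mL) and 20 µL of quinuclidine (1 mg/mL), both in acetonitrile. After 15 minutes at 60 °C, I'll evaporate, redissolve in 40 µL of mobile phase, and inject 10 µL. I am writing the procedure around quinuclidine.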